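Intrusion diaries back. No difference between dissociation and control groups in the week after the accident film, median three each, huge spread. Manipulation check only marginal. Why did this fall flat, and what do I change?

Most likely the groups barely differed in dissociation during the film, so the hypothesis never got a fair test. Inductions often fade within minutes, and the film itself can make controls dissociate. So can a neutral video watched alone in dim light, if that was your control. Next comes noise, since intrusion counts vary so much that modest samples miss modest effects. The null could also be real, as induced dissociation may not increase intrusions. A median of three suggests the film worked.

To tell these apart, plot the check scores by group. Low scores in both suggest a weak induction, while high scores in both implicate the film or control task. Then fit a negative binomial model to the counts. A wide interval around the rate ratio means the result is inconclusive. See whether state dissociation predicts intrusions across groups too, though that's only correlational.

Before collecting more diaries, pilot the induction with about 20 per group, rating dissociation at baseline and then before, midway through and after the film. Try ten minutes of mirror gazing in dim light, with brief boosters between clips, against an engaging neutral task, such as reading a factual article in the same lighting. Aim for d of 0.8 or more during the film.

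Then simulate your sample size from these counts, adjust for baseline anxiety, and send daily reminders with a clear definition of an intrusion. If you can't sustain the separation, measure spontaneous dissociation as a predictor instead.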